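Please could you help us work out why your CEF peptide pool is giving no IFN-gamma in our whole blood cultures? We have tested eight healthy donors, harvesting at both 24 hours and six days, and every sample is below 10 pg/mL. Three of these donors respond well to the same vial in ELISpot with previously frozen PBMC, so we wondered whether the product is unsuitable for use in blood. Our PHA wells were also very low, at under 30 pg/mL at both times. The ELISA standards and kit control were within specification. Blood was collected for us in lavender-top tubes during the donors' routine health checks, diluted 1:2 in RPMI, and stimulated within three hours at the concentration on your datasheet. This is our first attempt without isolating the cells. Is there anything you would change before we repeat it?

The collection tubes are almost certainly the problem. Lavender tops contain EDTA, which binds the calcium that T cells need for activation, and diluting 1:2 in RPMI does not overcome it. That explains why PHA failed too, while your ELISpot results show that the vial is active. CEF pools can be used in whole blood.

Please repeat with sodium or lithium heparin tubes, usually green-topped, and confirm the additive on the label with whoever takes the blood. Avoid citrate, which also binds calcium, and tubes with separator gel. Keep the blood at room temperature and stimulate within three hours as before. I would not try adding calcium back to EDTA blood, because it is hard to control and can cause clotting.

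Start with your three ELISpot responders, keeping the 1:2 dilution and datasheet concentration. Run CEF, a DMSO-matched negative and PHA at 5 to 10 µg/mL in duplicate, and harvest at 20 to 24 hours. The six-day harvest is unnecessary for this check, and cultures that long generally need blood diluted 1:5 to 1:10. A lavender tube from the same draw, run alongside, would confirm the cause.

In heparin, PHA should give hundreds to thousands of pg/mL, so be ready to dilute those supernatants. CEF responses will usually be smaller, and some healthy donors will be negative because the pool covers selected epitopes restricted by particular HLA class I types.

If PHA recovers but CEF remains weak in your known responders, try 0.5 to 1 mL of undiluted blood with 1 to 2 µg/mL of each peptide. ELISpot is more sensitive to rare cells and remains the fallback for low responders. If PHA stays low even in heparin, try a fresh aliquot and check the incubator.

Should EDTA blood be all that the health checks can supply, isolate and wash the PBMC promptly, then stimulate them in complete medium. Your existing whole blood results should be treated as invalid rather than negative.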